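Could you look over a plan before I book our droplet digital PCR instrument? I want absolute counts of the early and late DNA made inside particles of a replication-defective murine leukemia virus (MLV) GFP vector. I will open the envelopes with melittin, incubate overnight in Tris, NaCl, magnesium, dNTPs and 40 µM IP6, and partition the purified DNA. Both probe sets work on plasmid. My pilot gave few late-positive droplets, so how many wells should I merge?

Before merging wells, add millimolar ribonucleotides to the incubation. With only dNTPs and IP6, permeabilized MLV makes little DNA, especially long DNA. More droplets would just measure that weak reaction more precisely.

Use final concentrations of 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP, from neutralized stocks. ATP or CTP alone at 6.7 mM also works. GTP, UTP and extra IP6 stabilize cores without restoring full synthesis, so they are no substitute.

Keep your IP6, with 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 6.25 µg/mL melittin, 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP. Don't raise magnesium to offset chelation without testing. Remove plasmid with DNase, inactivate the enzyme, and incubate the particles in the mix for 10 hours at 37 °C. Then column-purify and partition.

The mechanism is unknown and the evidence comes from one buffer system, so run your original mix alongside. Include a tube without dNTPs to establish background.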